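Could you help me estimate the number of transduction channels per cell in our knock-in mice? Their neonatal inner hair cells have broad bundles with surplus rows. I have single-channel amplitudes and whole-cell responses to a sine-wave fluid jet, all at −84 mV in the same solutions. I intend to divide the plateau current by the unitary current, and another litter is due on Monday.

Whole-cell responses sum only the channels your jet manages to gate. Surplus rows may be understimulated, yet harder driving can tear them apart, so your count could run low either way.

With Monday's litter, record two equal, gentle bursts with an excitatory offset step between them. Calculate R = I2/I1 from their peak-to-peak currents; values exceeding one suggest previously uncounted channels. Divide the largest reproducible current from intact bundles by your unitary current, and call that a minimum count. This approach has had little testing, so include stepless pairs to exclude repetition effects.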